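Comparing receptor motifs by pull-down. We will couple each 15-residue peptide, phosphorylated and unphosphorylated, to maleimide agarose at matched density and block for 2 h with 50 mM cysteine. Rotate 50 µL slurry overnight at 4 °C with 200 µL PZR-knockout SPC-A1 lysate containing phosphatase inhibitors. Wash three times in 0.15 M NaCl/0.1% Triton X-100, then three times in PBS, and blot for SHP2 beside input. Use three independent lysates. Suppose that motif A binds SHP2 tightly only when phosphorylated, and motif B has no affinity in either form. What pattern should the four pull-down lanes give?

Expect a strong SHP2 band with phosphorylated motif A, and little or nothing with unphosphorylated A or either form of B. The input should show SHP2 at the same position, about 70 kDa, and the pattern should repeat across the three lysates.

SHP2 recognises phosphotyrosine and its neighbouring residues through its SH2 domains, so a 15-residue peptide is long enough to present a binding site. The high local peptide density on the beads favours rebinding, helping a tight interaction survive six washes at physiological salt. Phosphorylated B stays blank because a phosphate alone is insufficient. Cysteine caps the remaining maleimides, and any faint sticking to agarose should be similar in all four lanes.

Could SHP2, itself a phosphatase, strip motif A overnight? It would have to remove most of the phosphate from a large excess of peptide, at 4 °C and with inhibitors present, which is unlikely with a usual vanadate-containing mixture. Knocking out PZR removes one competing docking protein while leaving SHP2 available to bind the beads.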